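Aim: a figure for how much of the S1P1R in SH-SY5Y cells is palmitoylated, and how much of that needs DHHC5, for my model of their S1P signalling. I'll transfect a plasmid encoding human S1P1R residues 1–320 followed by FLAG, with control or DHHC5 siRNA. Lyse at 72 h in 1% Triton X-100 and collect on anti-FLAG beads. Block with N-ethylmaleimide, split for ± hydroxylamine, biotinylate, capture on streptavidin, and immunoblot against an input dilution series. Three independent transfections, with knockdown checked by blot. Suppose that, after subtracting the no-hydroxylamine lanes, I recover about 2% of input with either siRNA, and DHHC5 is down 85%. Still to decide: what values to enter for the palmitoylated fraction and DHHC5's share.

Taken at face value, the result would mean that 2% of the receptor is palmitoylated and DHHC5 contributes nothing. The controls establish hydroxylamine dependence, blot calibration and knockdown, but none checks whether the construct represents the native receptor.

Human S1P1R has 382 residues, and its palmitoylated cysteines lie in the cytoplasmic tail at positions 328, 329 and 331. A construct ending at residue 320 lacks all three. It can still be expressed, collected on FLAG beads and blotted, but cannot carry the modification of interest. The remaining 2% most likely reflects background that the subtraction missed, or minor acylation at another cysteine. The same result would be expected whether DHHC5 supplied all of the native receptor's palmitate or none. The surviving 15% of DHHC5 could in principle mask a dependence, but that explanation is unnecessary when the sites are absent.

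A second problem would remain with the right construct. Recovery equals the acylated fraction multiplied by the efficiencies of cleavage, biotinylation, capture and elution, and an input dilution series measures none of those. An overall yield of 50%, for example, would halve the apparent fraction. Overexpression may also shift occupancy away from that of the endogenous receptor.

Neither 2% nor a zero DHHC5 share should be entered, and both parameters should remain unknown until remeasured. The experiment needs full-length S1P1R at near-native expression, or the endogenous receptor if detectable, with a C328A/C329A/C331A mutant defining background. A PEG mass-shift version of the exchange assay would estimate the modified fraction more directly, by showing modified and unmodified receptor in one lane. The fractional drop after DHHC5 knockdown would then give an approximate lower bound on its share.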